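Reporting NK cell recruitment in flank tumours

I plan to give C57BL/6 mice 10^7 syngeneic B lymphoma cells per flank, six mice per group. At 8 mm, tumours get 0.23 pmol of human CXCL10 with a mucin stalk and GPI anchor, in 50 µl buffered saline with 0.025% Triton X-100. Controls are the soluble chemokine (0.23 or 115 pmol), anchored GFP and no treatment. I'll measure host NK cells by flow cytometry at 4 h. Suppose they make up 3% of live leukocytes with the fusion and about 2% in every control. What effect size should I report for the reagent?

Report a 1.5-fold increase in the NK cell share of live tumour leukocytes at 4 h, from about 2% to 3%. That is one percentage point, or a 50% relative rise. Use anchored GFP as the main comparator, and give a 95% confidence interval with the mouse as the unit, averaging flanks if both received the same treatment.

You might wonder whether a human chemokine understates the effect in mice. That would require it to act poorly on mouse CXCR3, but human CXCL10 is a functional agonist of the mouse receptor. Your fusion and soluble controls also share the same chemokine, so any modest potency difference applies to both. There is no reason to adjust the figure or call it a lower bound.

Anchored GFP shows that injecting a GPI-linked protein is not sufficient to produce the rise, and the soluble arms show that free chemokine does not reproduce it. Provided the interval excludes no change, you can say that 0.23 pmol of the fusion enriched NK cells where a 500-fold molar excess of soluble CXCL10 did not.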